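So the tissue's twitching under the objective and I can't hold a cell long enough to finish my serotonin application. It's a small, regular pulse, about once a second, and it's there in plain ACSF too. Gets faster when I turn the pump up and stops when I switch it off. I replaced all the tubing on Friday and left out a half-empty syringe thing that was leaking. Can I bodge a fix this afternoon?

Yes. That syringe was almost certainly your pulse damper. Its trapped air absorbed the surge from each pump roller, and those surges are now reaching the chamber.

To make another, put a T-piece or three-way tap in the inflow between the pump and the inline heater, if you have one. Fit a 10 or 20 ml syringe to the side arm, nozzle down and mostly full of air, with all three ports open. Tape the plunger so it can't creep out, and check the joints, because the syringe will gradually fill and stop damping if air escapes. Run ACSF for a few minutes until the level settles. If a pulse remains, add more air volume or a short length of narrow tubing downstream to give it some resistance to work against.

If the tissue still twitches and the same pump drains the bath, lift the outlet clear for a few seconds. If that stops the movement, reposition it to skim the surface well away from the slice, or use vacuum suction. Also tape the new tubing down with a slack loop before the stage, so it can't tug the chamber.

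Failing that, go to gravity for the afternoon. Put a bubbled reservoir 30 to 50 cm above the bath, clamp the flow to your usual rate, typically about 2 ml/min, and use the pump only for removal, set faster than the inflow.

Before patching, watch a cell at high power for a minute to check that it stays still. Then time some dye through the line without a slice in, since the new plumbing may change when your serotonin arrives. Rinse the damper between applications too, as it can hold on to drug.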